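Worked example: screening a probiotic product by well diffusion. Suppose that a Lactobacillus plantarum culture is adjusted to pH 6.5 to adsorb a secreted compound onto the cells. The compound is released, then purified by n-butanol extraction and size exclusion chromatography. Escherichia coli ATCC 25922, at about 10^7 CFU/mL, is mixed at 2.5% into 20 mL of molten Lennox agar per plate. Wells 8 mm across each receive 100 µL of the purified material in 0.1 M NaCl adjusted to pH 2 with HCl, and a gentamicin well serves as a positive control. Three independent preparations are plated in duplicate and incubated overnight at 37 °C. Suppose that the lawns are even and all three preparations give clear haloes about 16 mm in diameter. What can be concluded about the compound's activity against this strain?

Well diffusion works best for soluble antibiotics in a harmless carrier, so the first thing to check is your pH 2 saline. E. coli stops growing below roughly pH 4.5, and the gentamicin well says nothing about acid effects.

However, pH 2 HCl is only about 10 mM and has no buffering reserve, so each well holds roughly 1 µmol of acid. A 16 mm halo covers about 0.5 mL of agar, giving an average of around 2 mM. The tryptone and yeast extract should limit that to a fall of roughly half a pH unit, which fades as diffusion continues. Clearing the zone would take something like ten times more acid, so I would expect at most a thin rim from the carrier. The salt is close to the agar's own concentration.

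Carried-over lactic acid or butanol could also inhibit growth, but either would have to remain abundant, which is unlikely after adsorption onto cells and size exclusion.

You can conclude that the purified material contains a diffusible inhibitor of E. coli ATCC 25922. A carrier-only well would document this, and should show little or no clearing. The haloes do not give an MIC or distinguish killing from growth arrest.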